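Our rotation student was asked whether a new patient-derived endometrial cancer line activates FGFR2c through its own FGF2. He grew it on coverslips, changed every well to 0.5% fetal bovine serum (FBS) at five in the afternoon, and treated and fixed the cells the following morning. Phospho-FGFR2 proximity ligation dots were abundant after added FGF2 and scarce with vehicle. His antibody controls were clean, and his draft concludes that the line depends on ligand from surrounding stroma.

The experiment shows that starved cells can respond to FGF2. It leaves open whether growing cells supply their own, because overnight starvation can lower that supply without disabling the receptor. He needs a main arm in normal serum and a ligand measurement under both conditions.

For the repeat, he should grow cells in 10% FBS for roughly two days, to 60–70% confluence. After a wash, the main arm gets fresh 10% FBS and the parallel arm gets 0.5%, both for 16 hours. During the last half hour, wells in each arm receive vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or ligand plus inhibitor, with 5 µg/mL heparan sulfate throughout.

Additional full-serum wells should receive neutralizing anti-FGF2 or matched IgG overnight, from a species the probes will not detect. The starting dose of 25 µg/mL comes from organoid growth work and needs titrating. One further well should be washed and spend only its final 30 minutes in low serum, to test whether the signal needs serum to be present.

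He should then fix with 4% paraformaldehyde for 30 minutes, repeat the FGFR2 and phospho-FGFR assay with single-antibody controls, and calculate dots per nucleus. Sister coverslips from both arms, without added ligand, must be stained for FGF2.

If full-serum cells contain FGF2 and show strong, inhibitor-sensitive basal signal, a loop is plausible, even if added ligand barely raises the count. Loss of both after starvation would explain his first result. Neutralization would then identify the ligand, and FGF2 knockdown would establish that it comes from the cells.

This masking is documented in just one endometrial line, and other labs' findings differ, with some sarcoma cells maintaining FGF signaling without serum. His own staining must settle the matter. If FGF2 survives starvation, his negative is credible. Until then, the claim about stroma should come out.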